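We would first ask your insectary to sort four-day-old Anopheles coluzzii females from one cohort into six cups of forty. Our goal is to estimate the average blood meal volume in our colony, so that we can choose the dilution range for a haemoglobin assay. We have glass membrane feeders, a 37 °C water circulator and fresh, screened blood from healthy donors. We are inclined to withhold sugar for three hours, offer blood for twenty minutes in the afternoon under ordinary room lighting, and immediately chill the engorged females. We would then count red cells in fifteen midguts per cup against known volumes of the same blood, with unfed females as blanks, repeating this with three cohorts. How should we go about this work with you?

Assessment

Red cell counting converts cells into microlitres by assuming that the midgut holds blood of the same composition as the standard. Is that true of Anopheles? Not quite, because females expel fluid while feeding and concentrate the cells. The count therefore gives the volume of whole blood represented by the retained cells, which can exceed the physical volume in the gut. Does that hurt here? Haemoglobin travels inside those cells, so this equivalent volume is exactly what determines the assay dilution. Any cells expelled during feeding would be missing from the haemoglobin assay too.

Could cells disappear before they are counted? Digestion proceeds over many hours, whereas these females will be chilled within about twenty minutes of starting to feed. That leaves little time for lysis. Using the same blood for the standards also cancels differences in donor cell counts, and unfed midguts will show whether tissue debris is being mistaken for cells.

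What about offering an afternoon meal, in the light, to a night-biting mosquito after only three hours without sugar? That could reduce the proportion feeding. But the plan needs fifteen of forty, or about 38 percent, and four-day-old colony females commonly take warm blood during the day. Since only engorged females are measured, reluctant feeders would mainly reduce the number available, without dragging the mean towards zero.

Is the sample large enough? Six cups of fifteen give ninety midguts per cohort and 270 overall. Even if individual meals varied by 40 percent, the standard error within a cohort would be roughly four percent before any cup effects. Three cohorts will give a rough view of batch variation, which is ample for choosing dilutions that differ twofold or more.

I am confident that this design suits its purpose. Request the six cups of forty females from the insectary for each of the three cohorts, and carry out the feeding, chilling and counting as you have described.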